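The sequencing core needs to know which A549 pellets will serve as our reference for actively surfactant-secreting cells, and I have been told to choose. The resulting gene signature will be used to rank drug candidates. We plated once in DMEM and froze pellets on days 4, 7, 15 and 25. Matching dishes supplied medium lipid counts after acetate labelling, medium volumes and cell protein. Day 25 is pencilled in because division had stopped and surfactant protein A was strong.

I must choose by output, or our signature may describe dying cells. Unsplit A549 cultures can stop dividing and regain surfactant protein A while their metabolism fails and phosphatidylglycerol synthesis all but disappears. For each date, I will multiply medium lipid counts per millilitre by volume and divide by cell protein. I expect the maximum near day 7, though the exact day is uncertain. If our numbers agree, those pellets go to the core, once annexin V and propidium iodide staining of a fresh, age-matched well makes leakage an unlikely explanation.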